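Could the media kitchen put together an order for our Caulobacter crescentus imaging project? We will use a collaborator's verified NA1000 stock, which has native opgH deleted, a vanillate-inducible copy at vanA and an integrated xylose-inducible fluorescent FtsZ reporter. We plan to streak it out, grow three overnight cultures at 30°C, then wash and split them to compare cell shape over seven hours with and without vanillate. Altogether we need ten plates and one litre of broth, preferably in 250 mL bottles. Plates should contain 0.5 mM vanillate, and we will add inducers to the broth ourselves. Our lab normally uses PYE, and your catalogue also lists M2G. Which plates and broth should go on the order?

The comparison is well matched. Each overnight culture supplies both arms, so they share their plate, growth history and wash, and differ only when vanillate is restored to one. At the concentration used in the plates, vanillate contributes negligible osmolarity. Residual OpgH must be diluted or degraded after washing, but seven hours allows roughly four doublings in PYE at 30°C. Slower growth in M2G would allow fewer.

The medium deserves scrutiny because both arms would share any influence it had. OpgH makes osmoregulated periplasmic glucans, so the consequences of losing it may depend on osmotic conditions. PYE is dilute, however, and such glucans generally matter at low osmolarity, giving no reason to expect it to conceal a shape defect. M2G would change the salts, nutrition and growth rate together, while sacrificing comparability with the laboratory's usual cultures.

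The best argument for M2G is its lower fluorescence background. That matters for very dim signals, but the main measurement here is shape, and induced FtsZ fusions are ordinarily visible in cells grown in PYE. Both promoters work in that medium. Extra FtsZ can itself affect morphology, but both arms carry the same reporter, and the arm with vanillate would show any gross disturbance. Changing broth would not remove that possibility anyway.

The supplies also fit the workflow. Vanillate in the plates maintains OpgH expression while colonies form, and plain broth is necessary for washing and depletion. Xylose is unnecessary in plates used only for streaking. One litre comfortably covers three small overnights, their washes and six imaging cultures.

Order ten PYE agar plates containing 0.5 mM vanillate and one litre of sterile PYE broth without inducers, supplied as four 250 mL bottles. I have little doubt that the laboratory's usual medium is right for this experiment.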